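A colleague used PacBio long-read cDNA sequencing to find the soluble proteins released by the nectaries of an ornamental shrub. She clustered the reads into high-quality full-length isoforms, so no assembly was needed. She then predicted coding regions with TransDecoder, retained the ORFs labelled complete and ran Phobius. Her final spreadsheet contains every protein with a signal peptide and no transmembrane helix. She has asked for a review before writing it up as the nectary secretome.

The spreadsheet may well be missing secreted proteins. Long reads establish the sequence of a transcript, but they do not show where translation begins. TransDecoder still makes that choice, and it can begin upstream of the real start codon. The signal peptide then lies too far into the predicted protein, and Phobius may label it a membrane helix. Her filter throws all such cases away. Keeping only complete ORFs adds to the loss, because a full-length transcript with no in-frame stop in its leader can be translated from its edge and labelled 5′-partial.

I recommend the following revision.

1. Restore the 5′-partial ORFs and obtain Phobius calls for the whole set.
2. Collect sequences that have no signal peptide but whose first helix begins within approximately 70 residues.
3. Restart each at the nearest methionine on the N-terminal side of the helix, keeping a record of both starts. Report those without one as unresolved.
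4. Resubmit them to Phobius, and adopt only the starts that now give a signal peptide.
5. Combine these, visibly marked, with the initial positives, and then exclude proteins that retain a helix.

The recovered entries need scrutiny, since truncation can disguise a real membrane anchor as a cleavable signal, and her set was not preselected by homology. Related plant proteins should begin near the revised start, the discarded stretch should be unconserved, and another predictor should support the cleavage site. Any nectar peptides matching the discarded stretch would weigh against the revision.

Neither the yield nor the false-positive rate of this approach is established, and the distance limit is provisional. She should graph the proportion recovered against initial helix position and extend the limit if recoveries persist near it. She can report the share that one pass misses as R / (R + P), where R counts recovered proteins and P counts initial positives. Transcripts that lack the signal-coding region, and secretion without a signal peptide, remain beyond this analysis.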